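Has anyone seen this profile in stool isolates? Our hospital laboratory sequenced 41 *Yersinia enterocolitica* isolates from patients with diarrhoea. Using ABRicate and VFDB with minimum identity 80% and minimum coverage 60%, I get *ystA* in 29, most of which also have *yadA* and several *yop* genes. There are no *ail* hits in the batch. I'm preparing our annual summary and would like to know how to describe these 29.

Finding *ystA* and virulence plasmid genes without *ail* suggests a missed call. Those markers are typical of biotypes 2–5, which normally carry *ail* too.

Your screen can overlook *ail* in every carrier of this species, however good the assemblies, while reporting other genes normally. The suspected cause is a divergent reference from another species. That has not been tested directly and may depend on the database version, so look up the source of your installed entry.

The decisive check is to run a known *ail*-positive *Y. enterocolitica*, such as a confirmed biotype 4 carrier, with the same settings. Don't substitute *Y. pseudotuberculosis*, whose *ail* can be detected even when yours is missed. If the control comes back empty, disregard the negatives.

Next, annotate all 41 assemblies with Bakta. Align the candidates to a *Y. enterocolitica* Ail reference to exclude OmpX, using cutoffs that separate known carriers from non-carriers.

Until then, describe *ail* status as unresolved. The final summary should give confirmed counts, methods, database version, thresholds and control results.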